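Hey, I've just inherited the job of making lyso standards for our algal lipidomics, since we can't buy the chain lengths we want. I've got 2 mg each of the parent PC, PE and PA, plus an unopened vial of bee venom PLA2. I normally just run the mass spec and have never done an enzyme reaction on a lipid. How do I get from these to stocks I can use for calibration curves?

Digest each lipid separately, purify the lyso product, and quantify it by phosphate assay. PLA2 removes the sn-2 chain, so check that the one you want is at sn-1. Expect roughly 1 mg from each, and pilot with 100 µg first.

Dry the lipid in a glass tube and dissolve it in 1 mL diethyl ether. Add 200 µL of 100 mM Tris, pH 8, with 5 mM CaCl2 and about 20 µg enzyme. Shake, capped, at room temperature in a hood for two to four hours, following both parent and lyso product by MS. PA is slowest and may need more enzyme or an overnight run, but check a pilot time course first, since bee venom PLA2 preparations can turn some LPA into monoglyceride, probably through contaminating phosphatase. If monoglyceride builds up (look in positive mode), stop earlier or use less or purer enzyme. Protect polyunsaturated chains with BHT and nitrogen.

Evaporate the ether, add excess EDTA, and extract twice with water-saturated butanol, acidifying to about pH 3 for LPA. Remove fatty acid, parent and any monoglyceride by silica TLC in chloroform/methanol/acetic acid/water (50:30:8:4), staining only a guide lane. Elute promptly with chloroform/methanol/water (1:2:0.8). If digestion is complete, monoglyceride is negligible and your LC separates the fatty acid, you can skip the TLC.

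Assay total phosphate in triplicate, since these amounts won't weigh reliably, then store aliquots in chloroform/methanol under nitrogen at -80 °C. Spike a 17:1 or deuterated lyso internal standard for each class into curves and samples. Acyl migration often gives two LC peaks, so integrate both.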